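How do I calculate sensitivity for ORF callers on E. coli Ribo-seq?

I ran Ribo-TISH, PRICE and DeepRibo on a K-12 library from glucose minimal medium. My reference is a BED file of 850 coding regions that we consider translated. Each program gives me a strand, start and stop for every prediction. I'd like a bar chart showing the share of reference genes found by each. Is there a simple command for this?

Run this for each caller and divide by 850:

`bedtools intersect -u -s -f 0.7 -r -a reference.bed -b orfs.bed | wc -l`

The crucial part is `-f 0.7 -r`, which demands 70% overlap in both directions. Ribo-TISH and PRICE often call little stretches within bacterial genes. Plain intersection counts those as successes, and so does comparing stops, because an in-frame stretch ends where its gene does.

Plot bars for `-f 0.01` and `-f 0.9` too. Similar heights suggest full-length predictions, whereas a towering 0.01 bar tells you to check for truncated ones.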